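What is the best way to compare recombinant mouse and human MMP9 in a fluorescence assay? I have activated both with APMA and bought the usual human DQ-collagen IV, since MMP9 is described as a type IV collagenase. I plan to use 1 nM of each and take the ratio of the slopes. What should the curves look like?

Expect a rising human curve and a mouse curve that lies on the no-enzyme blank, assuming 25 µg/ml substrate for three hours at 37°C. The enzymes are only about 75% identical, and the mouse one reportedly fails to digest this human reagent detectably despite cutting other substrates. Your ratio could make a good preparation look dead.

Compare them on something both cleave. One option is 25 µg/ml DQ-gelatin for 30 minutes, starting at 0.25 nM human and 1 nM mouse enzyme. Another is 20 µM of a sensitive quenched peptide, starting near 0.06 nM and 0.15 nM, respectively. Those amounts are only starting points. Make serial dilutions, find the range where initial rate tracks concentration, and compare (sample slope − blank slope) / enzyme concentration.

The mouse negative is thinly documented and unexplained, so try your collagen too. If human MMP9 digests that lot and your mouse enzyme digests gelatin, a flat mouse collagen curve reflects that particular pairing. Suspect the mouse stock or its activation if gelatin also stays dark.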